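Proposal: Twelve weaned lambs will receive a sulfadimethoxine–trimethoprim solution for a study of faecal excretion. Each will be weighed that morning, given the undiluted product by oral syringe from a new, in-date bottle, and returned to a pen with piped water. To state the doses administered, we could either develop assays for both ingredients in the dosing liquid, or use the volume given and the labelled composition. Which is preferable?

Review: Taking two doses from one label is safe only if nothing separates the ingredients before they are swallowed. Separation is a real risk when a product is mixed into a watery stock and pumped along pipes. Trimethoprim can then fall to a few percent of target at the trough, probably by precipitating, while sulfadimethoxine arrives almost in full.

That loss needs somewhere to occur, and this design offers nowhere. The solution goes from bottle to mouth as manufactured, with no added water, holding tank or pipework. The pen's supply carries no medicine. New assays would simply repeat the manufacturer's specification, so take the second option. Multiply the volume given by each labelled concentration, divide by body weight, and report both doses in mg/kg.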